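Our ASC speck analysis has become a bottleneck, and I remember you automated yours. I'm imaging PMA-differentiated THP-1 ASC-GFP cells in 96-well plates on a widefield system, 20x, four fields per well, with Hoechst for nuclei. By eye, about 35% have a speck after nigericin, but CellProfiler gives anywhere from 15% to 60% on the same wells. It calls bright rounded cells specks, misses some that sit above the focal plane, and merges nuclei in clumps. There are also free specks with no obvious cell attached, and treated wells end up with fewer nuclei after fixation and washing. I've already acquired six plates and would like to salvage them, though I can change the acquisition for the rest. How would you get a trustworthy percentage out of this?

I'd score each cell as positive or negative and validate against hand counts. Your six plates are probably usable for relative comparisons, but analysis cannot recover detached cells or badly defocused specks.

Correct illumination, segment nuclei with StarDist or Cellpose, and expand them modestly to approximate cells. Apply EnhanceOrSuppressFeatures to GFP with a speckle size just above the speck diameter, then detect objects around 1 to 3 µm across. Require a high peak intensity relative to that cell's median GFP, which rejects uniformly bright rounded cells. Use RelateObjects to assign specks, and count free ones separately.

Tune on about twenty blindly annotated fields spanning plates and treatments, then lock the settings and test on fresh fields, aiming for agreement within about five percentage points. Pool counts per well and report nuclei remaining relative to vehicle, since pyroptotic cells wash off and bias the percentage downward.

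For the remaining plates, add VX-765 at about 25 µM, 30 to 60 minutes before nigericin. Specks still form, but far fewer cells lyse. Measure IL-1β and LDH in separate wells without inhibitor. Add concentrated paraformaldehyde directly to the medium, wash minimally, and acquire nine fields with five planes about 2 µm apart for maximum projection, keeping specks unsaturated. Include MCC950 controls and repeat key conditions from the old plates to see how much cell loss distorted them.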